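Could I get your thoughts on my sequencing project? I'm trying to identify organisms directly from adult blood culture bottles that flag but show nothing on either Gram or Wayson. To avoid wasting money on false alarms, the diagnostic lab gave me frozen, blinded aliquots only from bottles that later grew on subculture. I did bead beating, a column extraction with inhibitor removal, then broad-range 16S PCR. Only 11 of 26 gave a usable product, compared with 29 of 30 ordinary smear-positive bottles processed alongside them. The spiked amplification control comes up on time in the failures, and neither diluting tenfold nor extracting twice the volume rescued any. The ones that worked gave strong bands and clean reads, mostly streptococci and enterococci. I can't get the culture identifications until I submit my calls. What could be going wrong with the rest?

My best bet is that many of the failures are yeasts, which 16S PCR won't detect. Your selection favors them: Gram catches most bacteria and Wayson most of the remaining faint rods, while yeasts can escape both, perhaps because sparse or clumped cells miss the sampled drop. Though uncommon among ordinary positives, yeasts, mainly Candida albicans, can be the largest group in bottles like yours. That would fit strong bands or nothing, with no sign of inhibition.

The mix may differ between labs, so confirm before making your calls. Run fungal ITS PCR on all 26 existing extracts, using ITS1 and ITS4 primers, a Candida control and an extraction blank, and sequence any products. Calcofluor white on pelleted leftover broth is a quick cross-check.

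For those still negative, the next possibility is too few organisms, since subculture can recover numbers far below PCR detection and doubling the input gains only one cycle. Try a short-amplicon 16S qPCR against your blanks. A late signal clearly ahead of them supports low load, so pellet a larger volume and elute smaller. A strong signal instead suggests that your original primers mismatch or the DNA is too sheared, so sequence with the new pair.

Last, consider tough organisms such as mycobacteria, because your spike tests amplification but not lysis. Try longer beating with 0.1 mm beads, adding 0.5 mm beads for yeasts, and include a whole-cell control, then repeat both 16S and ITS. Handle the broth in a biosafety cabinet.

Submit anything left as "not detected", keeping some aliquot to revisit after unblinding.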